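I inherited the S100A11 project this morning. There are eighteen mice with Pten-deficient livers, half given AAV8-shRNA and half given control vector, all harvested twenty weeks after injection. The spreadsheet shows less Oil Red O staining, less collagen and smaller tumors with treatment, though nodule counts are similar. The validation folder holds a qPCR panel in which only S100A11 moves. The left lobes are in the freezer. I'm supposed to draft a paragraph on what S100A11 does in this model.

What does that panel actually tell me? It covers only RNA. Months of S100A11 knockdown can pull down S100A10 protein with its message untouched, and a quick siRNA experiment would probably miss that too. Support for this is slim, so I need to look in our own lobes.

I'll blot all eighteen for both proteins with antibodies that don't cross-react, normalize to total protein, and set the control mean to one. Low S100A10 beside normal mRNA would point to post-transcriptional loss.

Suppose it is low. Some of our collagen improvement might then belong to S100A10. The flat nodule count gets ambiguous too, since losing S100A10 promotes tumors in fatty liver and might offset real protection. For fat, I can't even guess the direction, because labs disagree.

I'd have to request an S100A10-only knockdown group, depleted about equally, and see which way steatosis goes here. Subtracting its effect would assume additivity, so attribution would still need S100A10 restored and an independent hairpin.

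For now, my draft will say "the knockdown treatment" and leave tumor formation open.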